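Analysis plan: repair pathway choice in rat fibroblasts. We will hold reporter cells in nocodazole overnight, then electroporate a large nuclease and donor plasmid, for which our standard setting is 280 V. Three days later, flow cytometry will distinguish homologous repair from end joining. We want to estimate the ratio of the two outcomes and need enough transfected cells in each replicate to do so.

Our starting voltage will be 230 V, about 83% of standard, because the standard pulse might leave too few cells to score. In one mouse fibroblast line, large-plasmid electroporation at 300 V (4 mm cuvette) kills most nocodazole-pretreated cells, while 250 V spares most. Laboratories disagree, and rat cells need their own test. We will therefore split one pretreated culture equally among no pulse, 230 V and 280 V, using one DNA preparation. Next day, we will judge survival against the unpulsed sample and count live transfected cells. All replicates will use whichever voltage yields more.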